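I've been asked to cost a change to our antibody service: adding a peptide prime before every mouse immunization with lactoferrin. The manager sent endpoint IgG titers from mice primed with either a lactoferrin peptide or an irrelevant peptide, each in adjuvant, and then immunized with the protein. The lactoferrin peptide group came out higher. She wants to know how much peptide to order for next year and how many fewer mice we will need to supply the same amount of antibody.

A gap like this arises when the test peptide raises the response, when the irrelevant peptide lowers it, or both. We only save mice if the first is true. An irrelevant prime can cut later titers to roughly a third, even with no homology and no detectable response to the prime itself. These records have no peptide-free group, so I could end up cutting animal numbers for a gain that doesn't exist.

Before costing anything, I need this run.

1. I'll prime concurrent groups with lactoferrin peptide in adjuvant, irrelevant peptide in adjuvant and, above all, adjuvant alone. A buffer group will show what the adjuvant contributes, and I'll add a second irrelevant peptide if we have room. All get identical lactoferrin immunizations.

2. I'll use about 16s²/d² mice per group for 80% power, with s the standard deviation of our log10 titers and d the smallest log gain worth paying for. Multiple comparisons will push that up.

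3. With mean log titers T for test, C for control and A for adjuvant alone, the manager's gap is T − C = (T − A) + (A − C). I'll get each contrast from ANOVA with Tukey intervals and convert it using 10^difference.

4. If T exceeds both A and C, the peptide helps, and 10^(T − A) is the gain I can credit to it. If T is near A and C is lower, the control suppressed the response and there's no case for ordering. Broad intervals mean I can't yet advise.

5. At the last time point, I'll measure responses to the irrelevant peptide and compare that group's lactoferrin-specific cytokines with those of the adjuvant-only mice.

6. I'll also assay individual lactoferrin peptides, because priming can change what our antiserum recognizes without changing its total titer. Mechanism can wait until I know which group moved.

The evidence for suppression is too narrow to justify discounting our existing figures by a set factor. I'll tell her that the groups differ and that the order should wait.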